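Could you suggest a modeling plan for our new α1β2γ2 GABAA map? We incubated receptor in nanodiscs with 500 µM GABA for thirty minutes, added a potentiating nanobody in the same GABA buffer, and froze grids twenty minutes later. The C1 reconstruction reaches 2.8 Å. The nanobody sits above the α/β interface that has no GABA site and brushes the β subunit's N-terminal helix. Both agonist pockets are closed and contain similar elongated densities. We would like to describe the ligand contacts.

Build GABA into both pockets and refine this as an ordinary, doubly occupied complex. A remote potentiator becomes a concern when it reaches the receptor ahead of agonist, because it may close the contacted subunit's pocket while that pocket is still empty. Your receptor spent thirty minutes in saturating GABA before meeting the nanobody, and GABA stayed present, so both sites could fill freely. The two similar densities agree with that.

Start by fitting the protein, including loop C and the side chains lining each pocket. Place each GABA into its own density and refine with standard geometry restraints. View the two sites at one contour, and check the fits against the half maps as you would for any small ligand.

Then tabulate hydrogen bonds, salt bridges and aromatic contacts for each site, without reading much into small distance differences at this resolution. Describe the nanobody footprint separately, including its contact with the β helix. You need no additional grids to answer your question.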